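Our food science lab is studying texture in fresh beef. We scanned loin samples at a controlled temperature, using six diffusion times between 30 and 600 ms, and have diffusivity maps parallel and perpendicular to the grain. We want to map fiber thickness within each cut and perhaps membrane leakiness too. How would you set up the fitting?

Begin with unconstrained random permeable barrier fits to perpendicular diffusivity averaged over large regions. Express the fitted free diffusivity, D0, as a fraction of mean parallel diffusivity above 50 ms. Living human muscle gives around 0.9, though beef may differ. For mapping, fix D0 to your batch's fraction times each sample's parallel mean, and restrict the membrane time scale τ around the regional values. Using parallel diffusivity unscaled probably overstates D0, understating thickness and exaggerating leakiness. Plausibility proves nothing, because random parameters look sensible too. Compare thickness only, since D0 and the τ limits largely dictate leakiness.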